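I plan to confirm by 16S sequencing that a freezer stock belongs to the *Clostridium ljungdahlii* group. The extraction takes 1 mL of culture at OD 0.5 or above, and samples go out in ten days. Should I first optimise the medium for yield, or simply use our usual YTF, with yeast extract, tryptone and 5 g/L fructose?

You would be relying on complex ingredients for all the minor nutrients, and a shortage there can make a capable organism look feeble. That may well happen in your culture. Plain YTF leaves *C. ljungdahlii* short of iron, so it takes about two days to reach an OD near 1.2.

To mislead you, though, the shortage would have to affect what you measure or leave you without a sample. You are reading a gene sequence, which is the same in slowly and rapidly grown cells, and even the limited culture comfortably meets your density and deadline. Use your usual YTF, pellet 1 mL once it passes OD 0.5, and extract as normal.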